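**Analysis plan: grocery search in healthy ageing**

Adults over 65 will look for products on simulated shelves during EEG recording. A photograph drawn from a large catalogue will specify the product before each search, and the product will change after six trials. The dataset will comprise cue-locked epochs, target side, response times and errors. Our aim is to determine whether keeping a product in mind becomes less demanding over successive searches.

Scoring the late response automatically as a late positive component could make successful learning look like growing strain. Photographic cues can elicit a negative slow wave whose decline pushes voltage upward.

We will therefore identify the component first. With an averaged-mastoid reference and a 200 ms pre-cue baseline, we will collapse over sides and repetitions, examine Fz, Cz and Pz, and map 475–700 ms. A centroparietal positivity will receive conventional scoring. A sustained frontocentral negativity will be quantified as signed mean Cz voltage in that interval. The N2 (200–250 ms, Cz) and N400 (350–450 ms, map-selected sites) will be separate outcomes.

Repetition will enter a Greenhouse–Geisser-corrected ANOVA, with presentations one and two kept distinct. A positive later-minus-first contrast will signify attenuation of the negativity. Should its distribution and repetition profile mirror the N400's, we will report familiarity as a possible explanation.

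Because this account rests on little evidence and may not extend to older adults, conclusions about memory will also require improved performance and declining contralateral delay activity (PO7/8 and P7/8, 300–1000 ms, before search onset).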